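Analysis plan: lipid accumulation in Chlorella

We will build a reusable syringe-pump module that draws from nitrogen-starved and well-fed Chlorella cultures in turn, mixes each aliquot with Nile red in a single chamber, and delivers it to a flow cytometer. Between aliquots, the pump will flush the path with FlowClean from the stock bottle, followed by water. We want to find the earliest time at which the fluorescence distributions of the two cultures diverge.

Start with FlowClean diluted to 1% in ultrapure water, and test that wash on the module before the time course. After each measurement, pump it through every port, the chamber and the syringe, then rinse twice with ultrapure water.

On the OC-300 sampler, neat or 10% cleaner slightly changes the DAPI fingerprint of live Kocuria rhizophila despite two rinses, whereas 1% avoids the change and cleans about as well as 10%. Algae in Nile red may respond differently, but even a small shift would matter when timing the onset of lipid storage.

We will split one culture, measure a background water blank, and run a few alternating sample and blank pairs under each of three washes: water, 1% and neat cleaner. Carryover is (blank concentration − background) / preceding sample concentration. Scatter and Nile red distributions will be compared with those obtained under water-only washing. The measured carryover will also tell us how many lipid-rich cells in a well-fed aliquot could have come from the starved one.

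We will adopt 1% if it preserves the distributions and cleans about as well as the best of the three.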